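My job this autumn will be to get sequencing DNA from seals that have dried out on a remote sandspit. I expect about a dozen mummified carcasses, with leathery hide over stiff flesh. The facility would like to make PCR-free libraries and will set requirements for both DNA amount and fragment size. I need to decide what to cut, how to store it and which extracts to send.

I am tempted to take hide and send whatever is most concentrated, but that could leave me with lots of DNA too short to use. In mummified dolphins, skin wins on yield and purity, while frozen muscle gives longer fragments, possibly in part because it is processed more gently. That is known for common dolphins in western Portugal with one column kit, and labs differ in what they find. For seals, I will treat it as a reason to compare tissues.

On the spit, I will cut back muscle, bag it and get it into a portable freezer at −20 °C. I want plenty, including deep layers, because some extracts may contain almost nothing. If the freezer cannot come, I will use 96% ethanol. Backup skin goes into 96% ethanol too.

For the first three seals, I will store each tissue both ways. I will extract all four combinations with the same digestion time, so that a longer incubation cannot pass for a tissue difference. Then I will run a gel and a long seal-specific PCR. I need the PCR because a gel cannot tell me whether large fragments belong to the seal or to microbes.

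After that, every candidate extract gets both quantified and sized, since concentration cannot stand in for integrity. Below about 20 ng/µL, absorbance ratios are unreliable, so I will not discard anything on those alone. Where yield is low, I will first try more starting tissue. Where fragments are short, I will try the deeper muscle.

I will make no promises about long reads, and I will ask the facility to keep degraded-input libraries available. Frozen muscle is my working choice unless another combination amplifies long seal DNA better, and I will send the extracts with the best measured integrity that meet the required amount.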